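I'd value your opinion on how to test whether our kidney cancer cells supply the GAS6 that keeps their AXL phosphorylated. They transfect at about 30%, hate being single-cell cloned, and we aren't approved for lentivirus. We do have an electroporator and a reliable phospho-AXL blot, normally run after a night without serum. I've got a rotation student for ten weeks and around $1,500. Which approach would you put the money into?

I'd put it into a pooled GAS6 knockout by electroporating Cas9 RNPs. That often edits over 80% of cells, without virus or cloning. Allow roughly $800 for Cas9, two or three synthetic guides and a control, $450 for recombinant GAS6, and the rest for sequencing.

Spend three weeks optimizing delivery and checking editing by Sanger deconvolution, then blot two independent pools. Aim for about 90% knockout, repeating the electroporation if necessary, because unedited cells can feed their neighbors. Keep density and medium volume constant, wash well before starving to remove serum GAS6, and lyse without another medium change.

If phospho-AXL falls while total AXL holds, try rescuing it for 15 to 30 minutes with conditioned medium from control or knockout cells. Rescue by control medium and recombinant GAS6, but not knockout medium, makes a convincing case. Buy gamma-carboxylated GAS6, since full activity requires that modification.

Meanwhile, have the student try 1 to 2 µM warfarin for two or three days, including the starvation, with and without vitamin K. It cheaply blocks carboxylation of the cells' own GAS6, though it also affects protein S.

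If editing is poor, electroporate two independent siRNAs instead. If phospho-AXL survives good GAS6 depletion, use AXL-Fc to trap residual ligand before concluding that activation is ligand independent.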